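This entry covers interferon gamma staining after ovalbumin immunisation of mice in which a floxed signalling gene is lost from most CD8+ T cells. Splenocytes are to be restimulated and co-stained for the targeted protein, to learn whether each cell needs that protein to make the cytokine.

1. Immunise separate controls identically, ideally Cre-only mice. Cells escaping deletion can be impaired too, as mesenteric node CD4+ cells are in helminth-infected Bcl11b dLck-iCre mutants, despite an intrinsic defect in mutant cells.

2. Compare protein-positive CD8+ cells with those controls, because that effect isn't established for immunisation. If they match, use them as references.

3. If they are as weak as deleted cells, the cause remains open. Immunise mixed bone marrow chimeras, which equalise the surroundings, and score the defect as intrinsic if mutant cells trail responding control donor cells.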